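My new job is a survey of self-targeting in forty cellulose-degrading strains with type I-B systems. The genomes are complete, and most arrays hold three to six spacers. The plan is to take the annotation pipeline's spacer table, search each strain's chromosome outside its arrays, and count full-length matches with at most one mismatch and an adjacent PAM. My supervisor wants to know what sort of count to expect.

A nearly exact test is only as good as the limits of the thing being tested, and these limits come from a machine's reading of a few repeated copies. If it includes some of the packaging with the contents, every query carries foreign material, and the failures look just like real absence.

For me, the packaging is the repeat. Outermost copies often decay, which probably shortens the consensus when intact ones are scarce. Six stray bases would give a perfect chromosomal target four or five mismatches on average. At the 5′ end they would also send my PAM check six bases too far upstream. I can't predict the true count, or how many strains are affected, but the error would push it down. I could end up claiming that these strains avoid self-targeting when I had simply discarded the evidence.

So I won't offer a number until I know whether these short arrays have donated repeat sequence to their spacers. For each strain and repeat family, I'll orient the arrays by a characterized repeat, drop duplicate spacers, and pile up the rest from either end. Several almost constant columns at an edge will go back into the repeat, with the cut placed where agreement falls away. One conserved base won't justify trimming. After confirming that the internal repeats still agree, I'll search the chromosomes with the revised table.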